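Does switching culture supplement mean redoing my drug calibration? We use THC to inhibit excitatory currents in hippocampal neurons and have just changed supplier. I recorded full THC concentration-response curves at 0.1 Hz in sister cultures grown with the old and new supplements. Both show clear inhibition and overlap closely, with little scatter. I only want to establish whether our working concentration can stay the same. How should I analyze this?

Most people would fit logistic curves and compare EC50 and maximum, and that is right here. Overlapping curves can deceive when a high-efficacy agonist such as WIN55,212-2 is used to declare CB1 intact, since spare receptors may hide damage that 2-AG or a partial agonist would expose. You measured THC, which is both a partial agonist and the drug you care about. Keep your concentration if the confidence intervals exclude a meaningful difference. Findings on agonist sensitivity vary between labs, so judge this against your own old-supplement controls.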